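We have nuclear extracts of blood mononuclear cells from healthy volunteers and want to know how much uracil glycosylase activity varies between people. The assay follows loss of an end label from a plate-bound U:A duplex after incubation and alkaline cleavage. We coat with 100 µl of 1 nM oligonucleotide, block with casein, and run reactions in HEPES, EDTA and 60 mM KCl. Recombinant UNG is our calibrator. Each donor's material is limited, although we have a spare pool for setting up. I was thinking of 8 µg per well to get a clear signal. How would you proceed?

Use the spare pool to choose a concentration of nonspecific competitor DNA before you thaw any individual sample. In your current buffer, the bound duplex is almost the only DNA available to the extract's binding proteins, and they are likely to shield it from the glycosylase. Adding extract then makes matters worse: activity tends to be faint at low loads and increasingly suppressed beyond about 0.5 µg. Casein and KCl are no safeguard, and the calibrator will give no warning.

First, test 8 µg of pool with herring sperm DNA at 0, 0.3, 1, 3 and 10 µg/ml, with matching UNG standards. The usual starting point is 1 µg/ml, but that is for 0.5 nM coating and 100 mM NaCl. Keep the smallest amount that gives maximal cleavage and leaves the standards unaffected. Put it in every subsequent reaction.

Second, expose wells to the pool under those conditions and follow with excess UNG before alkaline cleavage. If they retain more label than UNG-treated wells that never met extract, shielding probably persists. This check matters because the mechanism is inferred and the threshold is only approximate. Extra substrate or carried-over DNA may raise it.

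Third, calibrate each plate by fitting retained label, y, against activity, x, as y = A·exp(−Bx) + C. Unknowns follow from x = −ln[(y − C)/A]/B, provided they lie clear of the plateau.

Fourth, run 1, 2, 4 and 8 µg of pool. With competitor, blood cell extracts can give proportional activity up to about 10 µg. A declining yield per microgram calls for another shielding check. A small but proportional response may call for U:G, which reacts roughly fivefold faster.

Finally, verify that a lesion-free duplex survives and that uracil glycosylase inhibitor removes most activity, as expected where UNG dominates. Then measure your donors within the proportional range and report activity per microgram.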